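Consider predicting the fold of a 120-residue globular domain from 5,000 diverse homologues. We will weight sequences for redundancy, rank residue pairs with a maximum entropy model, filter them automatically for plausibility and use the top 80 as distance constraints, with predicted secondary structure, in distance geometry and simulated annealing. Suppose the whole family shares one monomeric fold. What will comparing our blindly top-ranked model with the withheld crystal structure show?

The starting question is whether the alignment holds enough information. Five thousand diverse homologues give about 40 sequences per residue before weighting, which should remain ample after it. A maximum entropy model separates direct couplings from chains of indirect correlation, and a shared monomeric fold removes the main sources of conflicting contacts. Eighty constraints supply two for every three residues, enough to define a topology once secondary structure is specified.

Some inferred contacts will be false and could pull distant segments together. To impose a wrong fold, however, they would need to be numerous or mutually consistent. At this depth, a rough expectation is that two thirds or more of the top pairs are true contacts, with many of the remainder being near misses. Filtering removes some outliers, and the survivors are opposed by a larger, coherent set of correct constraints. Local distortion is therefore much likelier than a changed topology.

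Distances also cannot distinguish a structure from its mirror image. However, L-amino acids, right-handed helices and strand twist break that symmetry during annealing and ranking. An inverted arrangement may appear among the candidates, but it is unlikely to rank first.

The comparison should show the correct overall fold, with helices and strands in the right arrangement and an alpha-carbon RMSD of roughly 3 to 5 Å over most of the domain. Loops, termini, side-chain packing and occasionally strand register will be less accurate, and the top-ranked model need not be the very closest one generated.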